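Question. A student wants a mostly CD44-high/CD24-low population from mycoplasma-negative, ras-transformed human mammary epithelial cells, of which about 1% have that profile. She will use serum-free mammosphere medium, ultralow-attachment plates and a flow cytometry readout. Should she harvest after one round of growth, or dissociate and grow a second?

Model answer. Mycoplasma could distort growth, but the stock is negative. Relying on a medium to deliver a cell state raises another question, since its effect may change with culture format. For unknown reasons, this medium can let attached stem-like cells produce CD44-low/CD24-high cells within two weeks while sorted non-stem cells die, although both can persist for about a month in supplemented 10% serum medium.

That dilution occurs during adherent growth, however, and her plates prevent attachment. In suspension, the death of non-stem cells provides the very enrichment she wants.

She should keep her medium and grow two rounds, which can give over 70% stem-like cells. Results differ among laboratories, so she should take the actual proportion from her planned flow readout.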